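Timing centrosomal residence with a knock-in

In Dictyostelium, overexpressed fusions of the kinases Nek2 and Plk sit at centrosomes throughout the cell cycle, whereas knock-ins are detectable there only around mitosis. An affinity-purified antibody that gives one Western band can also show permanent staining that a knock-in does not, though this rests on one antibody against Nek2. Taking agreement between an overexpressed fusion and an antibody as the native timing is unsafe.

Film a knock-in driven by the endogenous promoter. For a workable construct, flank codon-optimized mNeonGreen and a blasticidin cassette with the last 500–700 coding bp, minus the stop codon, and 500–700 downstream bp. Add no promoter. Linearize, transform cells expressing mScarlet-α-tubulin, select with 4 µg/mL Blasticidin S and verify by genomic PCR. If the signal is dim, keep the promoter and use two differently encoded Neon copies joined by a GSSGSS linker.

Settle log-phase cells for at least 30 minutes, then keep them in LoFlo medium (pH 6.5, with PenStrep) in the dark at 21 °C for at least 17 hours. Refresh with LoFlo containing 2 mg/mL ascorbic acid. Start with spinning-disk stacks of about ten slices, 0.3 µm apart, every 15 seconds, and set microtubule breakdown as time zero. Expect normal growth and development, with slightly prolonged early mitosis in some lines.

Excess protein may bind centrosomes outside its normal window, although the fusions also differ in tag and, for Plk, kinase activity. The antibody may cross-react with a similarly sized protein, which one band cannot exclude. Alternatively, a real interphase pool may be too faint to film, or be displaced by the tag. The knock-in still times mitotic enrichment over a faint pool, but would mislead with displacement.

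If your antibody and knock-in disagree and interphase absence matters, stain null or well-depleted cells beside the parent. Interphase staining that disappears points to a real pool the knock-in misses, while unchanged staining points to cross-reaction.

This experience comes from C-terminal knock-ins in Dictyostelium discoideum. Overexpression does not always give permanent residence, since overexpressed Aurora kinase is centrosomal only in mitosis. For other proteins and organisms, treat permanent residence supported only by overexpression and staining as unsettled.

By default, take timing from a filmed endogenous knock-in, and answer a weak signal with a brighter tag instead of higher expression.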